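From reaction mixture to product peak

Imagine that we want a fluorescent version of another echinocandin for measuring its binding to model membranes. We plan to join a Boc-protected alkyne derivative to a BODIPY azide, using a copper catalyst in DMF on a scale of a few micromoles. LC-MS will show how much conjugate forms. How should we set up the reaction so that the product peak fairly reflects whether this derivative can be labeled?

Include 2,2′-bipyridine in the first reaction. The reasoning starts with what makes the peak.

Early in the reaction, the triazole formed is roughly rate multiplied by time, and the rate depends on having active copper(I) as well as alkyne and azide. An absent peak can therefore mean an ineffective catalyst even when both partners are sound. Masking amines does not exclude this: Boc-protected propargyl caspofungin can give no product with fluorescein azide without a ligand, but reacts well with bipyridine. For another echinocandin and dye, that remedy is the first thing to try.

Combine 8 mM alkyne with 16 mM azide in DMF. Take 1.6 mM copper(I) iodide, 1.6 mM bipyridine and 3.2 mM sodium ascorbate as initial guesses.

The effect varies from lab to lab, so measure it with a miniature duplicate lacking only bipyridine. With time, temperature and concentrations equal, a difference between the product peaks reflects the ligand. Compare them after four hours at room temperature, and continue with bipyridine if its peak is larger.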